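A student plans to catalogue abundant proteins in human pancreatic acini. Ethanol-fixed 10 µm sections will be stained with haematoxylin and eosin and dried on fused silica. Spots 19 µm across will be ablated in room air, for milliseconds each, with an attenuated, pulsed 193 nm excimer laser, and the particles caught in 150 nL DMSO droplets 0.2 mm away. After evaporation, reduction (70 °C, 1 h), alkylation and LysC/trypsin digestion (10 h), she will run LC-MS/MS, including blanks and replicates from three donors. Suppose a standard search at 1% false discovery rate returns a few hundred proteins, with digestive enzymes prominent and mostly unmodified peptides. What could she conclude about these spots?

She could conclude that these spots contain the identified proteins and that digestive enzymes are among their most abundant, as expected of acinar cells. Provided the blanks are largely clean and the donors agree, she has the catalogue she wanted.

Each spot holds roughly 3 picolitres of tissue, about one or two cells' worth. A few hundred proteins is a reasonable yield from so little material, and detection favours the abundant ones, so a protein missing from the list may still be present. Prominent enzymes such as amylase, trypsinogens and carboxypeptidases fit cells packed with zymogen granules.

Light at 193 nm does make ozone in air, which could oxidise methionine and tryptophan. To distort the catalogue, however, it would have to alter so many peptides that abundant proteins escaped identification. Milliseconds of attenuated light and a 0.2 mm flight give little opportunity for that, and each protein offers several peptides, many lacking those residues. Identifying hundreds of proteins from mostly unmodified peptides means that ample material arrived intact, so her identifications stand.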